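Mutating a receptor's membrane-spanning helix is meant to reveal which residues an enzyme recognises when it clears that receptor from the cell surface. Many single changes can block clearance, yet replacing the entire helix with a featureless one can leave it intact. The small changes interfere, by an unknown route, from within a dispensable sequence.

Geneticists similarly destroy protein-binding sites in DNA to learn what switches a gene on. Losing one set of sites may silence the gene, so that they seem indispensable. Remove a repressor's sites as well, and expression can return, because the first set was holding that repressor in check.

The mechanisms differ, but in both cases a modest change makes a dispensable part look essential, and a larger change exposes this.

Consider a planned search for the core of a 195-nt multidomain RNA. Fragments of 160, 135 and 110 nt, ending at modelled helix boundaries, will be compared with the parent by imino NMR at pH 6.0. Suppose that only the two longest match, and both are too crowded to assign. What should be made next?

The 110-nt fragment corresponds to the point mutant or the silenced gene. Its troublesome leftover is probably a strand that has lost its partner and paired elsewhere. Accepting 135 nt as the limit could therefore cost us an assignable core. Unlike the receptor's helix, however, the piece to be removed has no dependable borders, so we must search for them.

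Folding does not deteriorate steadily with shortening, and one or two terminal nucleotides, unremarkable in models or probing, can determine it. Record imino spectra for a ladder cut from both ends in 10-nt steps. Add asymmetric fragments, continuing below 110 nt. If one has extra peaks and the next shorter lacks core peaks, test each length between them with one end fixed, even though both fail. Select the shortest with a complete core pattern and nothing new, and verify it against the parent's imino NOESY.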